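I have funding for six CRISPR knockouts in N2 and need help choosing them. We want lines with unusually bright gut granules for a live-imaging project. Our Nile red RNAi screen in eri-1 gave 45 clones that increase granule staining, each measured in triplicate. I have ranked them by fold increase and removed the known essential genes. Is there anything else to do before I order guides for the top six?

First retest your shortlist in stage-matched N2 and eri-1 together, using two-sided tests. Many hits will merely weaken in N2, but even a bright one could turn dim, possibly because enhanced RNAi silences more deeply or reaches neurons.

Calculate log2(knockdown/own empty vector), and repeat any clone whose two confidence intervals lie on opposite sides of zero. Dilute confirmed cases with empty-vector bacteria in eri-1. Dimming there implicates depth, so a knockout might still be bright. Otherwise, compare intestinal and neuronal knockdown. Meanwhile, order guides for genes that brighten both strains.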